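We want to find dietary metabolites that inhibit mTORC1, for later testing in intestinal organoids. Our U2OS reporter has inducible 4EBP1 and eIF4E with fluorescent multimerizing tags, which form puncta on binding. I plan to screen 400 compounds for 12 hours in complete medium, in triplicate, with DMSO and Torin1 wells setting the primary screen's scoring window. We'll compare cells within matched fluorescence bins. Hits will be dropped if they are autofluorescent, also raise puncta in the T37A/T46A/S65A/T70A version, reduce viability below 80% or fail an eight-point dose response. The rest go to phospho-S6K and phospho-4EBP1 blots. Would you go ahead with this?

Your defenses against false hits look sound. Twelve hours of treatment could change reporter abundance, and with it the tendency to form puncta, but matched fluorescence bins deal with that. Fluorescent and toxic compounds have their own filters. Each filter also has to let a true inhibitor through, however, and the alanine counterscreen has not been tested for that. It assumes those four sites are the only route from mTORC1 to puncta. What would happen if Torin1 were one of your 400 unknowns?

It might well be rejected. This rests on a small amount of experimental evidence and is not something theory would supply: the four-site mutant can form more puncta under mTORC1 inhibition across expression levels, so binning won't protect you. Additional phosphorylation sites are a suggested explanation. Findings are mixed across labs, and your cells may behave differently.

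I would go ahead with the screen, but stop dropping compounds for raising puncta in the mutant. Send everything that passes autofluorescence, viability and dose response to the phospho-S6K and phospho-4EBP1 blots, and choose organoid candidates from those. On the first plate, include mutant wells with DMSO and 50 nM Torin1 for 12 hours, so you learn whether that line is a meaningful control in your hands.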